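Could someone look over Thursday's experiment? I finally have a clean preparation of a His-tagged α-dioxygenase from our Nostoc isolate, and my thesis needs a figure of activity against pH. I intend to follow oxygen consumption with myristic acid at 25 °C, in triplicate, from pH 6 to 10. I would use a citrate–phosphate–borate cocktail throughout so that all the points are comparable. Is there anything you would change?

Replace the cocktail with three separate buffers, each at 0.1 M: acetate for pH 6, Tris–HCl for pH 7 through 9, and glycine–NaOH for pH 9 and 10. Phosphate, like certain sulfonate Good's buffers, can cost an α-dioxygenase most of its activity. Carrying it through the series could both lower and reshape your curve, even when expressed as percentages. Graph the buffers individually and treat any step at pH 9 as a buffer effect. The evidence comes from few enzymes, so check yours by also running the cocktail beside Tris at identical pH.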